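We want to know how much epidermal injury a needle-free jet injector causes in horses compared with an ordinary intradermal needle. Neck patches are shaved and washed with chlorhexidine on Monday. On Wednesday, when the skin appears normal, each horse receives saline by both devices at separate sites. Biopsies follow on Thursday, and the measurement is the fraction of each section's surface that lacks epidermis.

A hasty reading would charge every ulcer to the devices, or call the injector harmless because the two measurements match. Both readings assume that the epidermis started intact. Yet shaved, scrubbed horse skin can carry microscopic ulcers and inflammation for days while appearing normal.

In a simple model, preparation ulcerates a fraction P of the surface, and a device would ulcerate a fraction D of intact skin. Their overlap, B, can be counted only once, so we observe U = P + D − B.

Subtracting the background gives U − P = D − B. If the device injures mainly ground that is already ulcerated, B approaches D and the difference vanishes despite a real effect.

The procedure follows from this. Biopsy identically prepared, uninjected skin to estimate P, and untouched skin to establish the normal state. Measure blind and compare within each horse. Attribute only the excess over P to a device, and treat no excess as inconclusive when controls are ulcerated.

Shrinking P also limits B, so consider gentle clipping, with shaving delayed until just before biopsy. That remedy is untested, so pilot it.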